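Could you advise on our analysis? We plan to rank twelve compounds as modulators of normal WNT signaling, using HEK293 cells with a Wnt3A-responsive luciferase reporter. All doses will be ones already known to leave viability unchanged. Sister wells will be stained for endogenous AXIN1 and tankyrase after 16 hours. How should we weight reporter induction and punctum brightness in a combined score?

Toxicity would ordinarily be my first question about a reporter ranking, but your dose selection addresses it. Combining readouts, though, assumes that they offer independent support, and both of yours come from a host with a resident viral protein. If such a protein engages the pathway under study, it can shape both measurements, so their agreement says little about normal cells.

HEK293's adenoviral E1B-55k can sequester AXIN1, APC, DVL2 and tankyrase at their endogenous levels, generally in one perinuclear aggregate of 1–4 µm. Tankyrase inhibition brightens both of your markers there, so your score could reward compounds for filling that body. The reporter is exposed as well, since depleting E1B-55k can roughly halve maximal Wnt3A induction while resting levels of the main pathway proteins barely change. The visibility of these bodies varies between labs, so establish whether your ranking is affected.

Hold off on weights until you have split the imaging readout. Add an E1B-55k co-stain and assign objects by overlap with its filled three-dimensional mask, as perinuclear position is insufficient. Keep aggregate intensity, remaining foci and diffuse signal in separate columns, from at least 100 cells per condition, and leave the aggregate column out of the score.

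Run both assays with two independent E1B-55k siRNAs and a control, confirming depletion by immunoblot at about 72 hours. Normalize each compound to vehicle within its own siRNA group, and see whether the order changes. Advance the compounds whose effects hold after knockdown and in an unrelated WNT-responsive line that has no E1B-55k.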